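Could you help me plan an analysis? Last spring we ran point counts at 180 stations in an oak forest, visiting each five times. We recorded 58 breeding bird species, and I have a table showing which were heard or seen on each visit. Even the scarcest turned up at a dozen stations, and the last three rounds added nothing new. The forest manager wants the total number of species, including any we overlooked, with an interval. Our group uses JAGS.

When a survey has missed almost nothing, as yours suggests, total richness can be the hardest quantity to get to converge. In the model below, the indicators that include unseen species can mix very slowly, pushing R-hat for richness above 1.5 or even to infinity. Sparse surveys tend to escape this.

1. Build a data-augmented occupancy model by appending all-zero species. Give each species an indicator w ~ Bernoulli(Ω), site states z ~ Bernoulli(wψ) and detections y ~ Bernoulli(zp). Richness N is the sum of w.

2. Draw species' logit occupancy and detection from community normal distributions. Give their means normal priors with a standard deviation near 2.25, and use Ω ~ Beta(0.001, 1). Very wide normals with uniform inclusion invite enormous upper limits.

3. From a pilot fit, average [1 − ψ(1 − (1 − p)^5)]^180 over the community distributions of occupancy ψ and detection p. This gives the fraction missed.

4. If it is near zero, plan for sticking, and do not count on a longer run to fix it. Check the hyperparameters separately, start chains with few, half and most of the added species included, and plot N for each chain. Chains frozen at 58 can imitate a precise answer. Report any lasting sticking with your estimate.

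5. If it exceeds roughly 15–20%, expect a wide, often inflated estimate even with good R-hat, and conclude only that birds may have been overlooked.

6. Add all-zero species until under 1% of draws fall in the top tenth of the span from the lowest sampled N to the ceiling, or cap N at the regional species pool.

7. Refit with other priors and covariates, since omitted predictors can give confident underestimates. Inspect the low end of fitted detectability too. Assuming too many elusive species raises N, and assuming too few lowers it. Nearly undetectable birds can never be excluded.

Step 4 deserves most of your attention, although other samplers, parameterizations or priors may behave differently.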